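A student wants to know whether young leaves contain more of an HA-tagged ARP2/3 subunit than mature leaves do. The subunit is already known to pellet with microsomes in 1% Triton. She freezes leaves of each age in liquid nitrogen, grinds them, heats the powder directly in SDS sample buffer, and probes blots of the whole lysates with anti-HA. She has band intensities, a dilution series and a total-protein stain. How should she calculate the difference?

Within the linear range, band intensity is proportional to the amount of subunit loaded. Total-protein signal likewise tracks the load, so dividing cancels loading differences, provided no subunit was selectively lost. Such loss can occur when aldehyde-fixed cells are washed in detergent, where ARP2/3 needs anchoring with the crosslinker MBS. Here the detergent extract is itself loaded, so solubilized protein is counted and ordinary normalization holds. Confirm linearity with the dilutions, subtract background, and calculate R = HA signal / total-protein signal. The fold difference is R(young) / R(mature), estimated across independent plants.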